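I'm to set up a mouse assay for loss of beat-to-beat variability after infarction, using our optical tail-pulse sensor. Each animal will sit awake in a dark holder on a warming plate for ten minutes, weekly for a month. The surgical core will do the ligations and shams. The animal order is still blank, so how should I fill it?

I'm looking for a loss, with apparatus that may itself suppress the thing to be lost. If healthy subjects already read near the bottom, sick ones can't read much lower. The holder could steady the pulse enough that I'd underestimate the infarct's effect or miss it entirely.

With restrained ECG, that can happen in C57BL/6, probably through sympathetic dominance: variability starts low and infarction hardly moves it. C57BL/6 × 129 F1 mice can have three or four times as much, and lose 60–80% of it. Reports from different labs conflict, though, and pulse intervals aren't RR intervals, so I can only suspect the same here.

I'll let baselines on this instrument decide the strain. A few of each background will get ten minutes in the warmed holder, with simultaneous ECG so that I don't mistake sensor jitter for physiology. I want a severalfold hybrid advantage that disappears ten minutes after atropine (0.5 mg/kg) and propranolol (1 mg/kg), given intraperitoneally. If I see it, I'll order hybrids, at two females or 2.5 males per infarcted survivor, since about half may die.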